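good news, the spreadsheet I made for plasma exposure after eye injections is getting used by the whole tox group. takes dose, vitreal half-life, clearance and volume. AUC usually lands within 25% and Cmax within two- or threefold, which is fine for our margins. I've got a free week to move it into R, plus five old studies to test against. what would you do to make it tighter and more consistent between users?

I'd spend most of the week standardising inputs, since the accuracy already meets your needs and users' choices probably cause most of the variation.

1. Write one R function and confirm that it reproduces the spreadsheet.
2. Add sourced species defaults, fixed units, range checks and explicit entries for dose per eye and eyes treated.
3. Run all five studies without tuning, comparing Cmax at the actual sampling times. Add complexity only for consistent bias, since five studies are easy to overfit. If predicted peaks are early and high, try a transit compartment between vitreous and plasma, fitting only its rate. This delays and lowers the peak without changing AUC. Not every drug needs it, so check each curve.
4. Share one Shiny app that reports inputs, version and a threefold Cmax range. A locked spreadsheet will do if hosting is awkward.
5. Have two colleagues independently run the same case, and clarify whatever they enter differently.

Keep those studies as automated tests for future edits.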